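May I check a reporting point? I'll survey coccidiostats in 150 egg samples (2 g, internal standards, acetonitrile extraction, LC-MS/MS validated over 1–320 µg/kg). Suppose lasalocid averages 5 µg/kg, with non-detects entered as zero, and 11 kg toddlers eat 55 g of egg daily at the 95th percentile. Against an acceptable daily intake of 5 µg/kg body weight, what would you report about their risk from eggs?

I'd report that lasalocid in eggs poses no appreciable health risk to these toddlers, with high consumers taking in about 0.5% of the acceptable daily intake.

Working it through, 0.055 kg of egg at 5 µg/kg supplies 0.275 µg a day. Dividing by 11 kg gives 0.025 µg/kg body weight, which is 200 times below the limit.

Entering non-detects as zero does pull the mean down, so could that be hiding anything? Your method is validated down to 1 µg/kg, so each non-detect should contain less than that. Even if nearly every sample were a non-detect and you set them all to 1 µg/kg, the mean would stay below 6 µg/kg and the intake below 0.6% of the limit. The conclusion doesn't move. Eggs would have to average 1,000 µg/kg to use up the whole allowance, and the mean is the appropriate concentration here because the acceptable intake concerns long-term consumption.

For the report, I'd write: "At the mean lasalocid concentration of 5 µg/kg (non-detects set to zero), estimated exposure for an 11 kg toddler at the 95th percentile of egg consumption (55 g/day) was 0.025 µg/kg body weight per day, or 0.5% of the acceptable daily intake. Exposure to lasalocid from eggs at the surveyed levels does not indicate a health concern."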